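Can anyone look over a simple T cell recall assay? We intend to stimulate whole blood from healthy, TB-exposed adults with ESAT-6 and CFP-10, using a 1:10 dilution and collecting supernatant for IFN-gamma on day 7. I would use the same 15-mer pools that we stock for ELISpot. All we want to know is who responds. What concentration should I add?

Switch to recombinant protein at 5 µg/mL, in 1 mL of diluted blood. At the usual 3 µg/mL per peptide, those pools leave most exposed donors at or near baseline in this culture, even though they match protein in overnight ELISpot. With protein, expect hundreds to thousands of pg/mL and roughly double or triple the number of responders.

Some of that increase might come from endotoxin, so include an unrelated protein purified the same way and carrying a similar amount. Define a positive using people with no TB exposure.

Not every lab sees the same gap, so check yours before the main run. Take a few known responders and unexposed donors, culture their blood for seven days with pool, protein and control protein, and verify that the pool is active overnight. If the control protein or unexposed donors come up positive, sort that out first.

Unless your pools pass at day 7, keep them for overnight PBMC ELISpot at 3 µg/mL each, and buy protein for this assay.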